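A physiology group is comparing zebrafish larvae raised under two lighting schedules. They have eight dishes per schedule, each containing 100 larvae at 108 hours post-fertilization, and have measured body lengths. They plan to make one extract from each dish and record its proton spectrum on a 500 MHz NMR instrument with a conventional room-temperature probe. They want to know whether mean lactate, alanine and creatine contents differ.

Suppose each larva contributes an average amount m of a metabolite. Extracting n larvae into volume V gives concentration nm/V. If reliable measurement requires concentration L, then n must be at least LV/m.

Raising n has a cost. The signal per larva reflects (m₁ + … + mₙ)/n, from which no individual value can be recovered. To relate metabolism to appearance, we therefore want the smallest adequate n.

For sensitive LC-Q-TOF profiling at this age, that can be one. A larva in 500 µL may provide as many quality-filtered features as ten, in which case pooling merely blends distinct phenotypes. Reports from different labs conflict, so LC-MS users should check with one, two and ten animals.

Here, however, the detector is a conventional NMR spectrometer. Its L is orders of magnitude higher, which puts LV/m well above one. Additional larvae supply signal that is really needed, and the resulting average is the quantity the group wants.

They should proceed with one pool per dish, confirm adequate peaks in the first extract, divide amounts by larval count, and compare the eight replicates per schedule.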